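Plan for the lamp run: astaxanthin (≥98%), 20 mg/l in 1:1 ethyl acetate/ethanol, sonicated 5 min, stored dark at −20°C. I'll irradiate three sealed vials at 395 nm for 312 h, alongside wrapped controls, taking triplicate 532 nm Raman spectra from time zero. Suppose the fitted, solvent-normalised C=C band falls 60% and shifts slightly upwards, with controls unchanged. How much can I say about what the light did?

Let's imagine our conclusion turned out wrong despite steady controls, and work backwards. The step shared by every vial is dissolution, so could the solvent have altered the astaxanthin before time zero? Solvents do shift its bands slightly, and some cis isomer can form in solution. But ethyl acetate and ethanol are mild, and brief sonication followed by cold, dark storage should leave the conjugated chain intact. Any initial shift is also in our baseline. To explain a 60% fall, the solvent would have to keep reacting extensively, and the wrapped vials show that it doesn't.

Next, wrapping blocks radiant heating as well as photochemistry. Could the exposed vials simply have cooked? They would need to run much hotter than neighbours that show no loss over thirteen days. At this dilution and with ordinary ventilation that is unlikely, and a temperature reading would settle it. Astaxanthin absorbs at 395 nm, so photochemistry is the natural explanation.

Finally, we should ask what the band counts. At 532 nm, resonance strongly favours the long conjugated chain. Cleavage products contribute little, while cis isomers tend to scatter less strongly and at slightly higher wavenumber. Isomerisation could therefore account for some of the fall, though it is unlikely to account for all of it after such a long exposure. Solvent normalisation handles focus and laser drift, but cannot separate those routes.

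So we can say that the light caused substantial loss or alteration of the original astaxanthin chromophore, most likely mainly by photodegradation, reducing its C=C signal by 60%. The upward shift fits shorter effective conjugation, from cis isomers or shortened products. We should report the 60% as signal loss, and use HPLC with absorption spectra if we want the exact fraction destroyed or the products responsible.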